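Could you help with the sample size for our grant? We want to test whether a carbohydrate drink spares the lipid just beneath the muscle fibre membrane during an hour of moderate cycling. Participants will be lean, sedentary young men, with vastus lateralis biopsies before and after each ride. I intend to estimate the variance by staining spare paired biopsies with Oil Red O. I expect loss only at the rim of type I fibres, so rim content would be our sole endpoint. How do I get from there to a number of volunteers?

Settle the endpoint first, because the stain could build your expectation into the grant. Oil Red O may show depletion only at the rim, where BODIPY 493/503 shows both rim and centre losing about a quarter. A rim-only trial could therefore miss sparing throughout the fibre. BODIPY also finds more droplets and measures content more repeatably, so take your variance from that dye.

Stain the spare pairs with BODIPY, label laminin and fibre type, and image within a day. Start with 13 or more fibres per type per biopsy. At uniform thresholds, calculate 100 × stained area / region area for the outer 5 µm and the centre.

For each ride, subtract central loss from peripheral loss. Your endpoint is the difference in this contrast between drink and control. For 80% power at a two-sided 5% level, you need roughly n = 7.85 × (SD / smallest worthwhile difference)², plus allowances for small samples and dropout. Assuming independent, equally variable rides, SD is √2 times the pilot contrast's SD. Budget for that number, using BODIPY throughout.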